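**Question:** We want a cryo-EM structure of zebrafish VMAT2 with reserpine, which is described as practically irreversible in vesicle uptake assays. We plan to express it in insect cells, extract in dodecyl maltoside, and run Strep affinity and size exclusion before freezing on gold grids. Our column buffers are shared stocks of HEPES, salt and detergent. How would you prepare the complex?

**Best answer:** Your inhibitor earned its reputation in one environment, and you will image it in another. Rates of binding and release depend on a protein's surroundings, so behaviour in energized membranes may not carry into lysate or detergent.

The tempting route is to add reserpine at extraction and trust it through those plain buffers. With yeast-expressed VMAT2, that can leave the pocket empty, and nobody knows whether the drug fails to bind or leaves later. You could spend your microscope time on the unbound state. Results differ between labs, so for your fish protein this is a suspicion to test.

Dose after purification. A proton gradient speeds reserpine binding, but purified VMAT2 can bind without one. Start with 100 µM, in molar excess, for two hours on ice. Freeze grids with and without that dose, and compare pocket density and conformation.

Separately, compare size-exclusion profiles from extractions with and without drug. An earlier peak proves neither occupancy nor oligomerization, since it may contain a captured host complex. Run it on a gel and search its mass spectra against the insect proteome.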